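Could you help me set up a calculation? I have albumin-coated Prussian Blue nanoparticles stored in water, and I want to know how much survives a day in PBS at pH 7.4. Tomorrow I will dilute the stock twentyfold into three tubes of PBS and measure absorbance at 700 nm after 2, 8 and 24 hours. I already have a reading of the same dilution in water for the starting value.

Take your starting value in PBS instead. At pH 7.4, the absorption band shifts to shorter wavelengths and drops by roughly a fifth within seconds. This change is reversible, whereas decomposition takes hours, so your water reading would make intact particles count as lost.

Blank with PBS at the assay temperature. Mix the stock into PBS at that temperature and read each tube immediately, ideally within a minute. Keeping to 700 nm, calculate percent remaining as 100 × A(t) / A(0), where A(0) is that tube's own first blank-corrected reading.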